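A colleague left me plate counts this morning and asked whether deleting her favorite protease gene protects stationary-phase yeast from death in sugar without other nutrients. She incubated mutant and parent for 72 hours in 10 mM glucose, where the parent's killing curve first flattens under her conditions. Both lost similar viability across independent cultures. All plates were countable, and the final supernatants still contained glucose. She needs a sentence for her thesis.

Is there any reason to distrust this negative? I would worry if the cells had received far more glucose than full killing takes. The customary 2%, or 110 mM, can make a strongly protective deletion look just like its parent, and the remedy is to retest where the plateau begins.

Her experiment already sits at that point, in her own strain and conditions, so there is no excess glucose to mask a rescue. The countable plates also tell me that I am comparing real survival values. I can analyze these data in the ordinary way, without requesting another experiment.

For each culture, I will divide the final viable count by the starting count and take log10. The mutant mean minus the parent mean gives protection in logs, and I will calculate its 95% confidence interval from the independent cultures.

If that interval is narrow and includes zero, her sentence can read, "The deletion gave no detectable protection in 10 mM glucose." I will attach the interval so that readers can see how much modest protection remains possible.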